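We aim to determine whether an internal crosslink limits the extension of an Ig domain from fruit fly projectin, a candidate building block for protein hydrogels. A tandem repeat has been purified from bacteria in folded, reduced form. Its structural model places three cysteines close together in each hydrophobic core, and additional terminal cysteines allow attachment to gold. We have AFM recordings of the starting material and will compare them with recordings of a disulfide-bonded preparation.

The comparison requires verified conversion. Peroxide by itself is likely to leave these enclosed thiols largely reduced, which would make the crosslink seem ineffective. We will therefore combine 1 mM CuCl₂ with 0.3% hydrogen peroxide overnight, in buffer lacking EDTA and reductants.

Because support for these conditions comes from only a few titin constructs, we will treat aliquots at 4 °C and room temperature, choosing by conversion, intact mass and aggregation. Each will receive 20 mM TCEP on ice for 45 minutes, which should reopen the anchors and leave well-buried bonds closed. Size exclusion will follow in 10 mM HEPES at pH 7.2, 150 mM NaCl and 1 mM EDTA.

Before scoring traces, we will predict steps for all three pairings by subtracting 0.4 nm of contour per enclosed residue and converting to extension at the applied force. Conversion will be the share of unfolding steps that are shortened. Delayed steps from disulfide rearrangement will be excluded. Pulses will be strong and long enough to unfold untreated domains, since missing those would inflate the estimate.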